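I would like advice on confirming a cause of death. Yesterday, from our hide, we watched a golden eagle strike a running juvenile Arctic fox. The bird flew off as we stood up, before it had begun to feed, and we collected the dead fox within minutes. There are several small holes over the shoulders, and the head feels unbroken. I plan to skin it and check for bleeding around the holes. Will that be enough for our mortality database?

A hasty examination can miss an eagle kill when feeding has destroyed the wounds, leaving perhaps only feathers in the mouth from a defensive bite. Your eagle left before eating, so the injuries are all there and your plan is sufficient. Photograph and swab the holes, skin the neck and forequarters, and follow each puncture inward. If the talon wounds are surrounded by hemorrhage, enter eagle predation and attach your observation from the hide. The unbroken skull is entirely compatible with that diagnosis.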